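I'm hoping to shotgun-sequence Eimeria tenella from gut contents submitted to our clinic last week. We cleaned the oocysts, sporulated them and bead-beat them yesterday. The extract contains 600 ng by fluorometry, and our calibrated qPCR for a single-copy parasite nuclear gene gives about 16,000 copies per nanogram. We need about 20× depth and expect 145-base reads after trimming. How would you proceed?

Make the library now. Weeks of storage in dichromate are useful when foreign DNA swamps a young oocyst preparation, but your qPCR shows that this has not happened. A 53 Mb genome with its organellar DNA weighs about 0.06 pg, so 16,000 copies per nanogram is what essentially pure parasite DNA should give. Assuming a nuclear fraction of 0.9, you need 20 × 53,000,000 ÷ (145 × 0.9), or about eight million reads. Order ten million for some margin, and check the mapping afterwards.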